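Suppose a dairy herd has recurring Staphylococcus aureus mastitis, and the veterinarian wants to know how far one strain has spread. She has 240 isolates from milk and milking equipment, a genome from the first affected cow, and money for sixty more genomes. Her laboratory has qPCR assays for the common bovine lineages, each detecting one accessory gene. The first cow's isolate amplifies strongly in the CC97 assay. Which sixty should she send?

Most of you will pick sixty CC97 positives. But that first isolate tells you only that it carries the gene. Its near-identical relatives may have lost it, and you would never sequence them. Such loss is known in Listeria. Whether it happens in this herd is something she must measure.

So make her identify an isolate as something else before dropping it. She first runs known positives and negatives at similar DNA concentrations and sets each assay's Ct cutoff just above the early cluster of true positives. A borrowed cutoff can admit late cross-reactions and eliminate a real match, so intermediate signals stay unassigned.

She keeps the CC97 positives, then tests the negatives for the herd's other lineages, commonest first, removing only clear positives. Now comes the step that matters most. She confirms the species of whatever remains and reserves sequencing places for it. The other places go to CC97 positives across cows and dates, plus a few excluded isolates as a check. Genome-wide distance decides the matches, and any unsequenced candidate remains unresolved.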